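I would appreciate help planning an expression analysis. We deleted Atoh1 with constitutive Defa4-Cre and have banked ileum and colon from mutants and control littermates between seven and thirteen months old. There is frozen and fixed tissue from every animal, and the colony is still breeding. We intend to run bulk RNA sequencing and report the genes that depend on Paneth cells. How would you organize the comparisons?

The usual approach is to compare genotypes and assign every difference to Paneth cells, since those are the driver's target. At your ages, that could credit them with the work of several missing lineages. This cross loses secretory cells broadly in the small intestine as it ages, while colonic specification persists. Mutant crypts may accumulate through occasional recombination in stem cells or reversion of recombined cells, although that explanation is untested.

1. List the nominal target, Paneth cells, and then every lineage that needs Atoh1, which adds goblet and enteroendocrine cells. The longer list is the possible loss wherever the driver is active.
2. Write down predictions by region. Your mutant ileum will probably consist mostly of enterocytes. The colon should retain colonocytes and goblet, enteroendocrine, and tuft cells, with no Paneth cells, as is normal there.
3. Leave ileal tuft cells as a separate question, because they can form without Atoh1.
4. Before sequencing, stain the fixed tissue for MUC2, chromogranin A, DCLK1, and lysozyme. This step matters most. Use the same mouse's colon to prove that the first three stains worked.
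5. Collect additional mice at 6–10 weeks. Compare counts per crypt-villus unit in young and old mutants with controls of matching age, adding intermediate ages to locate the transition.
6. Label each sequencing comparison by the cells that are missing. Old animals with broad loss can help separate small intestinal from colonic secretory functions. Derive your Paneth-dependent gene list from young animals whose other lineages prove intact.
7. Confirm key genes independently, for example with Cre-activated diphtheria toxin A ablation, which kills recombined cells and should leave no mutant clones.

The supporting evidence is sparse, qualitative, and drawn from animals with excess TNF. Onset is not established, so rely on your own histology for timing and completeness, especially if your mice have no inflammation.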